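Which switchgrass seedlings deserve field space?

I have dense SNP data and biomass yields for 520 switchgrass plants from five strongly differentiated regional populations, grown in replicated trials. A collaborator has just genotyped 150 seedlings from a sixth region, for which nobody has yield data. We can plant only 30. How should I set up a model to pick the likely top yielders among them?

Use genomic BLUP with the intercept as its sole fixed effect. First remove trial and block effects from the yields, without centering each population. Then fit y = μ + u + e, where Var(u) = Gσ² and G is the genomic relationship matrix for all 670 plants. Plant the seedlings with the highest predicted u.

You may be tempted to add population labels or principal components (PCs), as in association mapping. Labels usually cost some accuracy within a new population, probably because contrasts among populations help estimate allele effects. PCs are often harmless, but their unshrunk slopes can extrapolate badly, occasionally taking several tenths off the correlation.

Experience differs between labs, so check this yourself. Drop one entire population, predict it, correlate predictions with its yields, and repeat for all five. Compare specifications on mean and worst loss, switching only if an alternative wins consistently. A tie under random folds proves little, since every population stays in training.

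Finally, subtract the leading PCs' contribution from G. If your seedlings retain few links to the measured plants, treat their ranking cautiously.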